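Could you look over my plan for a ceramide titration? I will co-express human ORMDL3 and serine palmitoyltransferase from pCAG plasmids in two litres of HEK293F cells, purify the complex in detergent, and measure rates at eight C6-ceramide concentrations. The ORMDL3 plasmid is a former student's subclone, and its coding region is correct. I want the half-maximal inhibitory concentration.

Read the bases just before ORMDL3's start codon before you transfect. In this system, one 14-nucleotide cloning remnant there makes most of the protein apparently shorter at its N-terminus. The complex still assembles, but once purified it ignores ceramide, so a correct coding region can give you a flat titration. Internal initiation is the likely cause, though proteolysis remains possible, and removing the remnant works either way. If you find inherited bases, reclone through a restriction site that excludes them all, keep asparagine 2, and titrate that preparation.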